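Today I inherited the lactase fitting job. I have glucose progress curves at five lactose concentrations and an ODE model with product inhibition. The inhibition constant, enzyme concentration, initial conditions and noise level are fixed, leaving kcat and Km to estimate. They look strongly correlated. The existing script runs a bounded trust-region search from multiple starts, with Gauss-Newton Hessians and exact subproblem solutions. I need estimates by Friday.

With many parameters, I would favor steps confined to the gradient–Newton plane, since unrestricted steps seem more vulnerable to errors in approximate Hessians. But I have only two unknowns. Unless those directions are parallel, their plane is already my whole parameter space, so both solvers take the same step.

I will run the script unchanged and confirm that several starts reach the same best likelihood. If the model grows, I will compare solvers from matched starts by successes per gradient evaluation, because other labs' experience is mixed.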